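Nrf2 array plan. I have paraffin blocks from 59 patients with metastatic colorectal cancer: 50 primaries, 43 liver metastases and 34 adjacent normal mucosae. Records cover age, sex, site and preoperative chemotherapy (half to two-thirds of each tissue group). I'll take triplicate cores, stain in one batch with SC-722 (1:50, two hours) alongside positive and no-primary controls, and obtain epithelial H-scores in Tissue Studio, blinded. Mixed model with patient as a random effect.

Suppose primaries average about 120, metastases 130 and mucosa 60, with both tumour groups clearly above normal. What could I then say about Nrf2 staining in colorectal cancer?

The main question is what separates your tumours from mucosa besides malignancy. Preoperative chemotherapy could induce Nrf2, but exposure is similar across the groups. Even if treatment added 60 points, the gap between half and two-thirds treated would explain only about 10 of your 60 to 70. You can also include it in the model.

Fixation may differ between liver and bowel resections, which could matter for the 10-point gap between tumour groups. It is unlikely to explain a doubling over mucosa, since primaries and adjacent mucosa generally share a specimen and its processing.

SC-722 is polyclonal, and a no-primary control does not exclude binding to other proteins. That limits how firmly you can equate staining with Nrf2 protein, although the measured staining difference remains valid.

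You could therefore say that, in this metastatic cohort, epithelial Nrf2 immunostaining with SC-722 is about twice as high by H-score in primaries and liver metastases as in adjacent mucosa, with similar levels at the two tumour sites. Report the model's differences and intervals, and don't treat 130 versus 120 as progression without support from them. Claiming twice the protein or pathway activation would need further evidence, such as antibody validation, nuclear scoring and a target like NQO1.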